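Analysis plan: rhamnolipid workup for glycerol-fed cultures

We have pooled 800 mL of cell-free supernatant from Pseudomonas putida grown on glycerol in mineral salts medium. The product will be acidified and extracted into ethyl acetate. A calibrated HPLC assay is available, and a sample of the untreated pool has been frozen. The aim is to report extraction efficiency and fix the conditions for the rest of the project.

Extraction pH will be selected by the product found in the ethyl acetate and the cleanliness of the boundary. Aqueous depletion will not decide it, because depletion can exceed 98% while half or so of the product never reaches the solvent. Excess or insufficient acid promotes an interphase, probably protein, that appears to hold the remainder.

We expect about pH 3 to work best. Since the optimum is poorly mapped, triplicate 25 mL aliquots will be adjusted with HCl to pH 2, 3, 4 and 5, with overshoots corrected using NaOH. Each will receive 5 mL of ethyl acetate, be shaken for 30 minutes at 250 rpm and room temperature, and be centrifuged. We will grade and retain any interphase and measure both liquid volumes.

HPLC concentration multiplied by volume will give the starting (S), aqueous (A) and organic (O) masses. The primary outcome is recovery, O/S. Removal, (S − A)/S, is secondary, and its excess over recovery will be reported as an indirect estimate of trapped product.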